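A fly embryologist would naturally assume that a neural stem cell with the usual marker, in the usual place, is the usual cell. The marker Eagle classically labels four per half-segment. The thorax, however, has a fifth, sitting just where a different one lies in the abdomen. Only another stain, such as Msh, exposes the mismatch.

Any marker's reputation depends on where people have looked, and immunology is no exception.

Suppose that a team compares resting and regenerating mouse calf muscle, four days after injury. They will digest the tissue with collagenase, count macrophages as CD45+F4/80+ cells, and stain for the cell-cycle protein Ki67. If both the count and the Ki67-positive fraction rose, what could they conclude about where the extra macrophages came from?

The cells are named by a single stain, in surroundings whose inhabitants are changing. Unlisted cells that share such a stain swell the count and lend it their properties. Here F4/80 corresponds to Eagle, injured muscle to the thorax, and incoming dendritic cells, possibly, to the fifth stem cell. Macrophages could be credited with divisions that aren't theirs.

Cold-exposed mouse brown fat gives grounds for suspicion. There, F4/80 also marks an expanding population of monocyte-derived dendritic cells. Gene expression suggests that dendritic cells do most of the dividing, while macrophages are probably recruited. Muscle may differ and needs its own test.

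The team could therefore report only more cycling among "F4/80+ myeloid cells". To go further, they should exclude eosinophils and monocytes, identify macrophages by both CD64 and MerTK, and identify dendritic cells among the remainder by CD11c and MHCII. Then they should check which group holds the Ki67-positive cells.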